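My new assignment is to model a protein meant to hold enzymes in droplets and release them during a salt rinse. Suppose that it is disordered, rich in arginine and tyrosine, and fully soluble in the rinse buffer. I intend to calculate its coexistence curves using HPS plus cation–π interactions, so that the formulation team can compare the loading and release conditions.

A protein that dissolves in salt needn't have a charge-sensitive model. Real full-length FUS dissolves at moderate salt, yet in this force field, removing its electrostatics causes no detectable shift in critical temperature, and doubling them achieves little. Its low-salt baseline needs four times the Coulomb energy, giving roughly a 4% increase.

Carrying that over to our carrier is only a guess, so replicate slabs with and without the Coulomb energy come first. A clear drop on removal means I start unscaled. No change means I start the loading condition at quadruple strength, leaving the Debye length alone.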